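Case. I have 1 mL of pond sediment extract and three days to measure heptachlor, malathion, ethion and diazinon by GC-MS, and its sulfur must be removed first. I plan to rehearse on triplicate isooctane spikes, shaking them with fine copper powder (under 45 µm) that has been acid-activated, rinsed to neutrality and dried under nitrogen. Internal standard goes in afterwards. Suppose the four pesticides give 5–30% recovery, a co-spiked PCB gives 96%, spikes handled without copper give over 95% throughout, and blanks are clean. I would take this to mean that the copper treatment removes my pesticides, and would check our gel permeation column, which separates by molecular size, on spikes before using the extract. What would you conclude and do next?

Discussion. Your treated and untreated spikes differ in the copper and whatever comes with it, so the question is whether something incidental could explain the loss. Evaporation or liquid trapped in the powder should affect the PCB too, and its 96% recovery argues against both. The copper-free spikes clear the solvent, glassware and ordinary handling. Adding the internal standard afterwards means copper has little chance to distort the denominator.

Leftover acid or water could accompany activated powder, but you rinsed it to neutrality and dried it. Fines carried into the injector could destroy fragile pesticides while sparing a PCB, although that would still be a loss caused by this treatment and a reason to avoid it. Direct loss is also chemically plausible. Fresh copper can bind or degrade sulfur-containing organophosphates and can dechlorinate reactive compounds such as heptachlor, whereas PCBs are comparatively inert. Your data cannot distinguish adsorption from reaction, but your decision does not depend on which it is.

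The real extract differs from isooctane because its sulfur and organic matter might coat the copper and protect the pesticides. That could lessen the loss, so I would not apply 5–30% as a correction factor. However, such protection would be unpredictable, and it is a poor bet with one millilitre and three days.

That leaves the question of whether gel permeation can work when elemental sulfur is not much lighter than your analytes. From knowledge of the method, rather than from your results, sulfur elutes late on the usual polystyrene gels and is routinely separated from pesticides this way. The column also avoids a reactive metal surface.

I would therefore conclude, with high confidence, that this copper treatment removes your pesticides, and go on to the column check as you propose. Include elemental sulfur in those spikes, so that the same runs establish a collection window that keeps all four pesticides and excludes it. Once that window gives good recovery through the final concentration step, process the extract.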